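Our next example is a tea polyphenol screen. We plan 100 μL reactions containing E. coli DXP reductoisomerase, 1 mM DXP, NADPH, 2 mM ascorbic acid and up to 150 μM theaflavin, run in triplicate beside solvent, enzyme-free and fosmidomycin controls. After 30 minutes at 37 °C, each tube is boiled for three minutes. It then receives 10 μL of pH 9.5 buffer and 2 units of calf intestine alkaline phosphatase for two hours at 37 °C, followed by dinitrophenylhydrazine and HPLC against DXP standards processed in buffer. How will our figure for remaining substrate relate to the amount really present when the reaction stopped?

We only see DXP once it has been dephosphorylated and derivatised, so let's check whether samples could convert less completely than standards. Theaflavin binds proteins, and both it and ascorbate carry over into the phosphatase step. Incomplete cleavage would make us underestimate remaining substrate and so underestimate inhibition.

How much slack do we have? Each tube holds at most 0.1 μmol of DXP. Two units of phosphatase nominally cleave 2 μmol per minute, or 240 μmol in two hours, an excess of more than two thousandfold. Even if we allow a rough thirtyfold penalty for suboptimal pH, released phosphate and competing phosphates such as NADPH, we retain about eightyfold. The additives would need to remove well over 90% of that remaining activity to matter. Partial inhibition is plausible, but inhibition that severe is unlikely at these concentrations.

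Ascorbate can also oxidise to carbonyl compounds that consume dinitrophenylhydrazine. We have only 0.2 μmol, though, so the usual reagent excess should cover it, and HPLC should separate those derivatives from the deoxyxylulose hydrazone.

Could boiling lose DXP? Three minutes near neutral pH should cost little, and standards taken through the same steps share that loss. Our enzyme-free control would reveal any appreciable difference in recovery from buffer, and including the top theaflavin concentration in it would check that directly.

We should expect our figure to match the DXP present when the reaction stopped, within ordinary assay error, with no substantial bias from theaflavin or ascorbate.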